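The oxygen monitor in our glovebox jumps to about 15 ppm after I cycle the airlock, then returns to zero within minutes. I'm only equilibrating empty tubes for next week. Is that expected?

Yes, that's expected. Airlock cycling leaves a little air behind, which enters when you open the inner door. A brief rise to 15 ppm that clears within minutes shows that the catalyst is doing its job, so carry on.

A few things will help the tubes be ready for next week:

1. Leave them uncapped and out of sealed bags, so that trapped air can escape.
2. Give them at least two or three days, because plastic releases dissolved oxygen slowly, even while the monitor reads zero.
3. Bring in your tips, spare tubes and other plastics now, so they get the same time to equilibrate.

When you start on samples, keep them capped during transfers and wait for the reading to settle before opening them. Note today's peak and recovery time as a reference. You'd only need to check the catalyst, gas supply and seals if recovery became steadily slower or the baseline stopped returning to zero.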